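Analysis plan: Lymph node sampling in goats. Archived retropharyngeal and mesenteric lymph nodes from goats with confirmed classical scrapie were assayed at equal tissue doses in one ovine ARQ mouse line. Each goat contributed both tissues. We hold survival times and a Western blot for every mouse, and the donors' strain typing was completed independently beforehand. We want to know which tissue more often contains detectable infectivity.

The donors' strain is already established, so these blots only have to show whether each mouse became infected. Recipient effects on fragment size matter when a band is used to name the agent, because goat BSE can appear as 21K in some mice and scrapie as 19K. That question would require individual typing and a comparison across hosts, looking for lower efficiency in VRQ mice than in both ARQ and bovine PrP mice. Our endpoint is the same at either band size, and we will use the standard single-line analysis.

A reader blinded to tissue will score each brain as positive or negative for protease-resistant PrP. Negative mice lost before day 100 will be excluded and listed. A tissue will count as infectious if at least one recipient is positive.

We will compare tissues within goats using an exact McNemar test and report the paired difference with its 95% confidence interval. Attack rates and survival times will be secondary summaries. Negative tissues will be described as below this assay's detection limit.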